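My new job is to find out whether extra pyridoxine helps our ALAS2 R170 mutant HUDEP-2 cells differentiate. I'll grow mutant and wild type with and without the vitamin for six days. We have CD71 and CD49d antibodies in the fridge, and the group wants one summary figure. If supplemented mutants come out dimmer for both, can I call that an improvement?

Not on that evidence. Without any supplement, these heme-poor mutants already sit below wild type for both markers, although a smaller share of them look mature under the microscope. Going by dimness, I'd rank the defective line above the healthy one. Having two antibodies doesn't protect me, since one perturbation can shift both.

So I need to split each day-6 sample, with part for flow and part for a May-Grünwald-Giemsa slide on which I'll tally the stages. My figure gets two panels, and every sentence about pyridoxine will specify markers or morphology.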